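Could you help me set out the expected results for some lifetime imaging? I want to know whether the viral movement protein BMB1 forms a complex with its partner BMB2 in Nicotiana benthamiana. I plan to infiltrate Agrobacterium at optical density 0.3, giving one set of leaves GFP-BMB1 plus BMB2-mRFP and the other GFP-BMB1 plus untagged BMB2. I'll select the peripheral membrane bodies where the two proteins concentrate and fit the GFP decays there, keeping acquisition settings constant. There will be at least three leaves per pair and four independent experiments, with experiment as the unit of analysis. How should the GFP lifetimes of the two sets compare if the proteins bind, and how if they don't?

I start from a GFP lifetime of roughly 2.4–2.6 ns and a Förster radius near 5 nm. Untagged BMB2 should put the donor in the same bodies, so the environments are well matched.

Could chance encounters with mRFP shorten the lifetime? In solution, 10% transfer needs roughly a few hundred micromolar acceptor, whereas ordinary expression at perhaps 1–10 µM gives under 1%. GFP also diffuses only about a nanometre while excited. The bodies are more crowded: roughly 1,000 acceptors per square micrometre could give a few percent transfer, but only to donors held beside that membrane. BMB1 is a soluble protein recruited by BMB2, so without association I expect little of it to sit that close.

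If they bind, I therefore expect a shorter lifetime with BMB2-mRFP, roughly 2.0–2.3 ns against 2.5 ns, with unpaired donors and immature mRFP limiting the drop. If they don't, I expect nearly equal lifetimes, probably within 0.1 ns. I would read a clear drop as support for a complex, though not necessarily direct contact, and check a marginal one against an unrelated mRFP protein in the same membranes. No drop would leave open a complex with distant tags.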